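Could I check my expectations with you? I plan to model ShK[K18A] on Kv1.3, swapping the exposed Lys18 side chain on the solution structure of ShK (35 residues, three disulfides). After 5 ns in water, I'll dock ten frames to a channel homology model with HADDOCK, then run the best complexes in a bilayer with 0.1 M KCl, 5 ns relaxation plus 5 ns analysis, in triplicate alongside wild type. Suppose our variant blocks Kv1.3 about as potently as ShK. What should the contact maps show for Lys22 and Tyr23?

ShK blocks by sitting in the channel's outer vestibule and plugging the pore with Lys22, while neighbouring Tyr23 packs against the pore entrance. Three disulfides hold the scaffold that presents this pair. Lys18 is exposed and outside that dyad, so trimming it to alanine removes a surface charge without much reason to disturb the fold. If potency is also unchanged, the simplest expectation is the same binding mode.

I do wonder about having only 5 ns of analysis, since a complex will mostly stay near its docked pose over that time. That would matter if you wanted to discover a new orientation or calculate a small affinity difference. Here you are comparing local contacts at a well-defined anchor, with wild type treated identically, and side chains can settle on roughly that timescale.

So both maps should look essentially like wild type. Lys22 should show persistent contacts with the outer end of the selectivity filter, its ammonium group hydrogen-bonding to the backbone carbonyls of the GYG tyrosines, often across several subunits. Tyr23 should stay beside it, contacting the Gly-Asp segment and nearby residues at the pore mouth, including the histidine just outside the filter. Align equivalent subunits before comparing runs, since the channel is fourfold symmetric. Expect some flicker in Tyr23's individual contacts, with any consistent differences mainly around position 18 and the dyad preserved.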